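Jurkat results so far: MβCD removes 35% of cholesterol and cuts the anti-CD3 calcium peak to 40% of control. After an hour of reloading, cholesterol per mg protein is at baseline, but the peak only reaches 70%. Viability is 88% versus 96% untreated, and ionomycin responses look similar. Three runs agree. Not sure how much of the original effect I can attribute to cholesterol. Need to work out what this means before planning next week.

You can reasonably attribute about half of the effect to cholesterol, since reloading recovers 30 of the 60 percentage points lost, provided the cells don't recover that much in medium alone. The other half is unresolved.

My best bet for the remainder is treatment stress, given the lower viability. Dead cells alone are unlikely to explain the gap, but MβCD can also deplete calcium stores and depolarise Jurkats, and ionomycin can look normal despite both. Alternatively, surface CD3 may have fallen, or plasma membrane cholesterol and receptor organisation may lag behind total cholesterol.

Next week, I'd compare mock-treated cells, depleted cells rested in serum-free medium, reloaded cells, and cells given MβCD mixed with enough cholesterol complex to leave their cholesterol unchanged. Start with a 1:1 mix at the same total MβCD and verify by assay. Read at one and three hours, gating on live cells if possible, and stain an aliquot for CD3.

If the cholesterol-neutral mix also gives about 70%, the shortfall is probably a cyclodextrin side effect. If it responds normally and reloaded cells catch up while rested cells stay low, most of the effect is cholesterol dependent. Should the gap persist, use thapsigargin in calcium-free buffer followed by calcium readdition to separate store content from entry, and try a gentler depletion of around 20%.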